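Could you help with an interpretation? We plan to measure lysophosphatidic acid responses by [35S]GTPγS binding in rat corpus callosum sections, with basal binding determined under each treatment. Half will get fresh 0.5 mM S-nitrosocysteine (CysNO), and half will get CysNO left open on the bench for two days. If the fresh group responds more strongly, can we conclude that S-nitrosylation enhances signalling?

The usual worry is that donor shifts basal binding, but your separate basal measurements cover that. I am more concerned that your only reference is itself a treatment. When a reference moves the readout further than the test does, the apparent effect changes sign. Microscopists meet this with molecular tension sensors, whose supposedly unloaded controls can read higher than the working sensor, falsely implying negative tension.

Your reference is the old stock. CysNO aged this way nearly abolishes receptor responses in these sections, probably through unidentified decomposition products. Fresh donor reduces your response, yet could appear to raise it.

So no, because aged donor cannot be assumed inert. Analyse it as a separate treatment, add untreated and pH-matched vehicle sections, and express agonist-minus-basal binding as a percentage of the untreated value. To support S-nitrosylation, show that 1 mM dithiothreitol during labelling removes the fresh-donor effect, and that fresh S-nitrosoglutathione reproduces it.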